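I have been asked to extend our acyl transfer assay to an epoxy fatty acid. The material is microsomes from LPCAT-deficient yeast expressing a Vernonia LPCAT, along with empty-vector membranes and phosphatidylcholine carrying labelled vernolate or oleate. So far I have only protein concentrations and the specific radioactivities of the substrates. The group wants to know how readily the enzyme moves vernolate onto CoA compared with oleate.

Anyone's first thought would be to trap the product with cold oleoyl-CoA and count the acyl-CoA fraction. Ricinoleate is my reason for hesitating. Yeast microsomes break down its CoA ester about five times faster than oleoyl-CoA, and albumin offers real protection only to oleoyl-CoA. Almost all the transferred ricinoleate therefore becomes free acid, trap or no trap, and a favoured substrate looks poor. I do not know whether vernolate behaves similarly, so my plan has to find out.

1. I will incubate vernoleoyl-CoA and oleoyl-CoA separately with empty-vector microsomes at my working BSA concentration and measure how much survives. This matters most, because stability cannot be assumed for another unusual fatty acid.
2. I will deliver 9 nmol labelled PC to freeze-dried microsomes containing about 40 µg protein. Then I will add 200 nmol CoA, 1 mg BSA and 10 nmol cold oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, for an hour at 30 °C.
3. Alongside, I will run empty-vector tubes and tubes with the CoA scavenger DTNB in excess over free thiols. Omitting CoA would leave substantial release, since thioesterases liberate it from the cold ester.
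4. I will extract with acetic acid and chloroform/methanol, saving both layers and the precipitated BSA, which holds most of the acyl-CoA.
5. I will resolve the chloroform layer by TLC and count each free acid.
6. I will wash the aqueous layer and protein three times with chloroform, then saponify, acidify, extract, separate and count. Epoxides can open in acid, so I will take a standard through the workup too.
7. For each group, I will calculate transfer as (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity.

If DTNB reduces both products to traces, I can reasonably credit the free acid to transfer followed by hydrolysis. If free acid persists above background, I must investigate phospholipase activity before reporting a preference.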